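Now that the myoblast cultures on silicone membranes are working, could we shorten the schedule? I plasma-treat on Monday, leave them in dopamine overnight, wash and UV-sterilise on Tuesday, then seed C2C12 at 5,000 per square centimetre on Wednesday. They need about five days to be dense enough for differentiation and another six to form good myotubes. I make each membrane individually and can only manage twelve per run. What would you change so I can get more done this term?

Yes. The biggest saving is to seed more densely, and the biggest gain in output is to overlap runs. I'd make these changes in order:

1. Seed at 20,000 to 25,000 cells per square centimetre. C2C12 should then reach 80 to 90% confluence in about two days, saving three. Expand them in flasks while you prepare the membranes, keeping stocks below about 70% confluence so they still fuse well.
2. Start a new set of twelve every week, or twice weekly if you have room. Cultures that are already differentiating need little more than feeding.
3. Make the silicone ahead of time. If your format allows, cast one large sheet at a controlled thickness and cut membranes from it, keeping the mixing ratio and cure constant. Store them clean and dry, and plasma-treat just before coating, because the surface turns hydrophobic again within hours.
4. Seed on Tuesday, straight after washing and UV. A rinse and 30 to 60 minutes in growth medium is enough preparation.
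5. Try a three to four hour coat in fresh dopamine, typically 2 mg/ml in 10 mM Tris at pH 8.5. That would let you seed on Monday, but keep the overnight coat if you stretch the membranes and see any peeling. A heavy coat of polydopamine alone can also slow division, so a shorter coat, or collagen I on top, may bring confluence sooner. That varies between labs, so compare cell counts on day two.

I'd leave the six days of differentiation alone at first, since cutting them changes myotube maturity. If you only need a fusion index, four or five days in 2% horse serum may do.

With Tuesday seeding, you would switch medium on Thursday and finish the following Wednesday, nine days after plasma treatment instead of thirteen.

On the next run, use four membranes for your current method, four for denser seeding, and four for denser seeding with the short coat. Compare myosin heavy chain staining and attachment on differentiation day six, since detachment tends to appear late. If the denser cultures fuse unevenly or lift, drop to 15,000 and allow one more day.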